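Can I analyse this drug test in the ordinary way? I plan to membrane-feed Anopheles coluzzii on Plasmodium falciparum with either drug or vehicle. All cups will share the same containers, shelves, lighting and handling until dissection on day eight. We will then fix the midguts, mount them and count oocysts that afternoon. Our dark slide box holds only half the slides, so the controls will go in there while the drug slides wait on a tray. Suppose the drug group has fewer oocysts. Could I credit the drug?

Your controls go into the dark only after the midguts have been fixed, and that timing settles it. Parasite development has stopped by then, so the box cannot change how many oocysts formed.

Covering matters when it is applied to living mosquitoes around the blood meal. A. coluzzii held in dark enclosures before, during and after a P. falciparum membrane feed become infected more often, and carry more oocysts, than those under standard lighting. This is so even when they feed at the same hour and show no detectable difference in meal size. Had you boxed only the control cups over that period, the comparison would be confounded, and an inactive drug could look like a blocker. That is why both groups need the same lighting and containers at all three stages. Your plan already provides this, so you can proceed normally.

First, dissect, fix and mount both groups by the same procedure, and count them that day as intended. Code the slides so that the person counting does not know the group.

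Second, record the oocyst count for every midgut, including the zeros, together with its cup and feed.

Third, work out the proportion infected in each group by dividing the number of midguts with at least one oocyst by the number dissected. Work out the mean oocyst count over all dissected midguts too.

Fourth, check that the controls are infected well enough to reveal a reduction, as you would in any such assay.

Fifth, compare drug with vehicle within each feed. The percentage reduction in oocysts is 100 × (1 − drug mean / control mean). Report it with its uncertainty across replicate feeds, alongside the proportions infected.

If the reduction holds up in that analysis, credit it to the drug. Use the slide box as planned, with no correction and no extra feed on its account.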